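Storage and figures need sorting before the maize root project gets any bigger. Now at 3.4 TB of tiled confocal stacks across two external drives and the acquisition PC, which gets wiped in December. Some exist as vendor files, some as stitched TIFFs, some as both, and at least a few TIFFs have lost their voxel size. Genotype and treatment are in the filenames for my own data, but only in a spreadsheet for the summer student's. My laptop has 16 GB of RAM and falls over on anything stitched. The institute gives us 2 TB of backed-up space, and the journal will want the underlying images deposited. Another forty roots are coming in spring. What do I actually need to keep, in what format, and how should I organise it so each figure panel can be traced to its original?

Keep every vendor file as your untouched master, since it holds the raw tiles and metadata. Stitched TIFFs can go once you have saved the stitching settings and shown that you can regenerate them. Where a TIFF is the only copy, keep it, and recover its voxel size from acquisition records or an identically acquired file, marking it as inferred.

Copy the acquisition PC now and verify with checksums. Then total the masters. If they and forty more roots exceed 2 TB, request more space or tape archiving, keeping two copies in separate places meanwhile.

Give each root a permanent ID and folder. Rather than renaming files, make one spreadsheet with a row per acquisition: ID, path, checksum, genotype, treatment, date, operator and voxel size. Merge the student's sheet first, while they can still answer questions, and log spring roots as you image them.

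For working copies, convert to OME-Zarr with bioformats2raw, stitching on a workstation where needed. Its multiresolution chunks let napari browse them on your laptop. QuPath with pyramidal OME-TIFF is simpler if you mostly view single planes.

For each panel, record the source ID, crop, z range, projection and display limits, ideally in a Fiji macro that rebuilds it. Deposit the masters and both records in the BioImage Archive, which is free and can hold them privately until publication.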